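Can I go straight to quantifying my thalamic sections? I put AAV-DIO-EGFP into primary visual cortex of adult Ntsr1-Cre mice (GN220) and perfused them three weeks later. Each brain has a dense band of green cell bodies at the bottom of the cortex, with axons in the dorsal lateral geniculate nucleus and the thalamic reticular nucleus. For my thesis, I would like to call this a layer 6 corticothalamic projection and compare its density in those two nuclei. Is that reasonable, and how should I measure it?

Yes, go ahead. The place to doubt that description is medial prefrontal cortex. There, some labs get layer 5a neurons projecting to accumbens and others get mainly layer 6, for reasons still unsettled, so people have to verify the pattern in their own colony. You injected primary visual cortex, where GN220 is well established as a layer 6 corticothalamic driver, and your cells and axons are where they belong. The standard workflow will do.

1. Check against an atlas that each injection stayed within primary visual cortex. Decide how much spread you will accept before measuring anything.
2. Take evenly spaced sections through both nuclei and stain them for EGFP in one batch, so that fine branches are visible.
3. Outline the geniculate and the visual sector of the reticular nucleus from anatomical landmarks. The projection is retinotopic, so expect a local injection to fill only part of each. Use one rule for locating the terminal zone in every brain.
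4. Collect confocal stacks at systematically chosen positions in those zones. Keep the objective, step size, and exposure constant, and avoid saturation.
5. Trace the axons, or estimate their length stereologically if they are too crowded. Density is total axon length divided by imaged volume.
6. Divide geniculate density by reticular density within each mouse. That reduces the influence of differences in how many cells took up virus.
7. Summarize those ratios with the mouse as the unit of replication, and show the individual values.

Bear in mind that axons cross the reticular nucleus on their way to the geniculate, so length there includes passing fibers. Report the result as axon density, include a picture of the injection site, and keep your layer 6 corticothalamic description.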